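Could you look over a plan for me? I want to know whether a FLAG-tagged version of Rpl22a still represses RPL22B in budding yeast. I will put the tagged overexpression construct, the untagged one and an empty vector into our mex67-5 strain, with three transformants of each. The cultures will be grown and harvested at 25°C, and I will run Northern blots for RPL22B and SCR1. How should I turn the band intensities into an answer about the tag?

Compare each construct directly with the empty vector.

That comparison can mislead when mex67-5 cells are moved to 37°C. The export block depletes spliced RPL22B even without a repressor, so a working protein can look inactive. Labs differ on this, and anyone using the shift should check their empty-vector signal before considering an RRP6 deletion to bring repression back into view. Your cultures stay at 25°C, where export works and repression by RPL22A is plainly visible, so your present strain will do.

Harvest all nine cultures at a similar density. Quantify the spliced and unspliced bands separately, and divide each spliced value by the SCR1 signal in its lane to get S. For each construct, calculate repression as 1 − S(construct)/S(empty vector). The untagged protein is your positive control, and the spread among transformants shows how large a difference you can trust.

If the two versions repress about equally, carry on with the tagged one. If only the untagged version represses, move the tag or choose another.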